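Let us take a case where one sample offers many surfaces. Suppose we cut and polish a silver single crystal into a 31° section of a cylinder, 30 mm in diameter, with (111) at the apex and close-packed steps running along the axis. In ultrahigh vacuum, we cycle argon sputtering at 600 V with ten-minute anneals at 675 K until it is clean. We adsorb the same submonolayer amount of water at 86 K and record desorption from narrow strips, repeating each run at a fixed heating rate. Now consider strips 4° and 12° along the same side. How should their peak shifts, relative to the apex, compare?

For monatomic steps about 0.236 nm high, step density is the sine of the miscut angle divided by that height. The 4° strip therefore has about 0.30 steps per nanometre and the 12° strip about 0.88, corresponding to spacings of 3.4 and 1.1 nm. Both lie on the same side, so they share a step type.

If a clean crystal gave reproducible but misleading shifts, one unseen cause could be faceting or step bunching, which would break the link between angle and available edge sites. A substantial fraction of the steps would have to merge to spoil the ratio. Close-packed steps on clean silver near (111) repel one another, and silver is mobile enough at 675 K to heal sputter damage into predominantly monatomic arrays. Extensive faceting is therefore unlikely, and diffraction spot splitting along the curve would verify this.

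A temperature gradient would also survive repeated runs, and could mimic a shift proportional to position. However, the strips lie only about 1 and 3 mm from the apex in an excellent thermal conductor, so ordinary heating rates should produce differences well below a kelvin. Matching multilayer desorption edges across the strips would confirm this.

The remaining question is whether the peak tracks step density. Strongly binding steps could give a separate peak that grows at a fixed temperature. Water binds weakly to silver, though, and desorbs from hydrogen-bonded clusters whose molecules exchange rapidly between environments. Steps should thus add a small average stabilisation to a single peak, approximately proportional to their density.

Both strips should peak slightly hotter than the apex, with the 12° shift about three times the 4° shift, since sin 12°/sin 4° is 2.98. The absolute shifts are likely to be small, roughly a few kelvin at most.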